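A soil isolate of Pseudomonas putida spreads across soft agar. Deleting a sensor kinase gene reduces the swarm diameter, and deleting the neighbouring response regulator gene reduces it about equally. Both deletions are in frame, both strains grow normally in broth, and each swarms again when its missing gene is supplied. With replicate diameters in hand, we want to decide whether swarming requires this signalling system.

Declaring the system required would blame lost signalling for a defect that the remaining protein might cause. A kinase without its regulator may phosphorylate other regulators. A regulator without its kinase may accept phosphate elsewhere, with no partner to remove it.

Let W be the wild-type diameter, S the reduction from losing the system, and A and B the reductions caused by the lone regulator and lone kinase. An illustrative additive model gives:

Kinase mutant = W − S − A

Regulator mutant = W − S − B

Matching defects imply only that A and B are similar, so S could be zero. Complementation removes both subtracted terms at once and cannot separate them. Neither an intact reading frame nor normal growth separates them either. Removing both proteins eliminates A and B:

Double mutant = W − S

Therefore S equals the wild-type diameter minus the double-mutant diameter, and the procedure follows.

1. Build an unmarked, in-frame double deletion leaving no functional domains.
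2. Complement each mutant with whatever it lacks, at near-native expression. Include empty-vector versions of the wild type and all three mutants.
3. Choose the smallest meaningful reduction, M. Assay all strains together, comparing the double with the wild type and each single.
4. If the double is defective and both genes rescue it, normal swarming needs the system. If the upper confidence limit for S is below M, the system is dispensable here. An interval covering both zero and M is inconclusive.
5. If only the singles are defective, return each gene alone to the double. A renewed defect implicates that protein, and a phosphorylation-site variant tests whether phosphotransfer matters. Check partner and neighbouring gene expression for artefacts.

Evidence for this pattern is limited, and cross-talk remains a proposed explanation, which step 5 helps you test. A normal double also leaves open redundancy and roles under other conditions.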